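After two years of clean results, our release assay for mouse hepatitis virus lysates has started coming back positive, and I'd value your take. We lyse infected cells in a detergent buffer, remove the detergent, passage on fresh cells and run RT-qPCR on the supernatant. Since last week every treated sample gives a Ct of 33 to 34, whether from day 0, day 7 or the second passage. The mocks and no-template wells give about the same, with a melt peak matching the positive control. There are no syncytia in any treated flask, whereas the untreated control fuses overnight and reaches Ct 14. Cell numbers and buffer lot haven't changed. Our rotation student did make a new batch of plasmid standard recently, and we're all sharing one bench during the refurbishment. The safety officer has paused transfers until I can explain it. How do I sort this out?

This looks like plasmid or amplicon contamination of your qPCR. Positive no-template wells with the right melt peak point to stray target DNA, while flat Cts and absent syncytia argue against surviving virus. The new standard is the likeliest source, followed by opened PCR plates, then RNA from your positive control.

- Run no-template wells and a few treated samples with and without reverse transcriptase. MHV has no DNA stage, so signal without RT means contaminating DNA. A vector backbone PCR helps distinguish plasmid from amplicon.
- Compare your current reagents with fresh water, primers and master mix, set up in another room with clean pipettes. Include an extraction blank.
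- Discard opened reagents and clean the bench and pipettes with fresh 10% bleach, then water. Ethanol won't destroy DNA.
- Keep standards away from reaction setup, use filter tips and load standards last.

If the signal persists, switch to a validated target outside the plasmid insert.

Once the blanks are clean, re-extract retained supernatants and rerun them, ideally alongside a plaque assay or TCID50. Any RT-dependent signal that rises with passage needs investigating as possible survival.

Keep transfers paused until your safety officer has reviewed those results, since the contaminated runs can't support release. Including the date the standard was made and your first positive blank will strengthen the explanation.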